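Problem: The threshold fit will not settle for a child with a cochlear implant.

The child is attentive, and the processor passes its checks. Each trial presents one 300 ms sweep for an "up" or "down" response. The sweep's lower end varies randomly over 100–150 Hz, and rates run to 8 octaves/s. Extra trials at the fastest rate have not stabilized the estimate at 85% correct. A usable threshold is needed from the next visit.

Your fastest falls start above 500 Hz, far beyond the randomized range. Listeners call high sounds "up" even when height is uninformative, so those trials invite errors.

Change to odd-one-out. Play a reference, then its copy and reversal in shuffled order, all spanning the same frequencies, and ask which differed. Keep steep rates, since implanted children need very roughly 2.5 octaves/s. Fit directions separately, allow generous lapses (prior 0 ± 30%), and lower the criterion to d′ = 0.77, about 65% correct in each direction. Confirm that accuracy on falls does not decline with rate.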